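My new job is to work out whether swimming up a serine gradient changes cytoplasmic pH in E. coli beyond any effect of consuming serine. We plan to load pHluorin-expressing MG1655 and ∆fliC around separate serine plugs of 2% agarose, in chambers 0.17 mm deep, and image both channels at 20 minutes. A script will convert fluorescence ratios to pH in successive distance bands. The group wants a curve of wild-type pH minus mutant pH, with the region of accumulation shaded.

A quick run of that script would report a pH difference beside the plug where one strain has no cells to measure. In this assay, ∆fliC is missing from the zone next to the gel at 20 minutes. The script would turn background light into a mutant pH. If I also used mutant density to define the shading, I would inflate the accumulation in the same place. Nor could I call the gap repulsion, since it comes with the loss of swimming.

So I need to work in this order.

1. I'll add wild type at a buffer-only plug and ∆tsr, in the same background, at a serine plug. Both swim without accumulating. I'll divide test density by each control's density at matching distances, and shade where the test exceeds both.
2. I'll load ∆fliC and its parent around separate buffer-only plugs and image the edges straight away and at 20 minutes.
3. I'll focus through the whole depth to find the real gel boundary and any cells above my normal plane. The gap might come from a thin agarose skirt keeping settling cells out of focus, or from unstirred liquid that they fail to cross, but I don't have to settle that to proceed.
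4. I'll measure the gap in our setup, rather than borrow a width, and confirm where mutant cells begin in the serine images.
5. I'll mask the empty zone before calculating any fluorescence ratio. Those bands get a missing value, with no extrapolation from farther out.
6. I'll subtract mutant pH from wild-type pH only in bands containing both strains. There, ∆fliC is still a useful control for serine metabolism.

The figure will show wild-type pH wherever there are wild-type cells, with shading based on the swimming controls. I'll start the difference curve where the mutant cells start.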